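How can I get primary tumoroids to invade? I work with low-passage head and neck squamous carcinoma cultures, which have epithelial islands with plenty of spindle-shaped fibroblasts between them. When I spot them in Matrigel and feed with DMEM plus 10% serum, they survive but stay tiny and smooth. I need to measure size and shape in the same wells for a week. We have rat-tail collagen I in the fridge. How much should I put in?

Leave it out, and change your medium. Those spindle cells respond to collagen by becoming activated and tugging on the fibres. In a dense spot, expect them to be able to destroy the gel after roughly five days, and the preceding shrinkage will corrupt your size measurements. Even 0.375 mg/mL cannot be assumed safe.

The combination you want is **4 mg/mL Matrigel alone, fed with a 1:1 mix of fibroblast-conditioned medium and complete Endothelial Cell Growth Medium 2**.

1. Culture cancer-associated fibroblasts in DMEM/F12 with 10% fetal bovine serum until 80–90% confluent. Myofibroblastic cells at about passage four are best.
2. Take off their medium, spin out debris, filter at 0.22 µm, and freeze it as a single pool at −80°C.
3. Make the 1:1 mix. Don't substitute DMEM with 2.5% serum, which won't maintain fibroblasts, and don't expand on plastic in endothelial medium alone, which loses them too.
4. Coat a 96-well imaging plate with 30 µL of gel per well and wait two hours.
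5. Add 10 µL of fresh gel and deliver 5,000 cells in 5 µL into the middle before it solidifies. If you don't need them embedded, spot them straight onto the base for quicker growth and more elaborate shapes.
6. Add the mixed medium. Replacing it every two or three days is a fair starting point, though not an optimised one.
7. Track area and perimeter²/(4π × area). A circle scores one, and ragged outlines score higher.
8. Finish with E-cadherin and vimentin staining to verify both cell types. Cells with both markers may be in partial epithelial–mesenchymal transition, so don't score them as fibroblasts.

The supporting evidence is slim and mostly qualitative. Take untreated wells of each isolate through the entire week, checking for gel pulling inward from day five and for fibroblasts colonising the well floor.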